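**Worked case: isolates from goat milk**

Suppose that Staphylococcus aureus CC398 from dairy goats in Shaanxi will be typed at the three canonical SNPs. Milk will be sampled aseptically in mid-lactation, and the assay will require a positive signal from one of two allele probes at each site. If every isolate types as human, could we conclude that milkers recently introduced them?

Failed amplification is the usual worry, but a failed reaction here gives no call.

The weakness lies in excluding a whole category by testing for one member, since its other members then acquire the wrong identity. Similarly, sequencing restricted to monophosphate RNA ends overlooks hydroxyl-ended cuts in a Bacillus mutant and misreads their trimmed products. These SNPs exclude only the classic livestock lineage, so milkers might be blamed wrongly.

China has a separate animal-adapted clade, including pig MRSA, that types as human. Its presence in these goats is a possibility to test. Place the isolates in a recombination-masked core-genome tree with regional animal and human genomes and international references. Clustering with Chinese animal isolates, supported by missing immune evasion genes and tet(L) rather than tet(M), would indicate livestock ancestry despite the SNP calls.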